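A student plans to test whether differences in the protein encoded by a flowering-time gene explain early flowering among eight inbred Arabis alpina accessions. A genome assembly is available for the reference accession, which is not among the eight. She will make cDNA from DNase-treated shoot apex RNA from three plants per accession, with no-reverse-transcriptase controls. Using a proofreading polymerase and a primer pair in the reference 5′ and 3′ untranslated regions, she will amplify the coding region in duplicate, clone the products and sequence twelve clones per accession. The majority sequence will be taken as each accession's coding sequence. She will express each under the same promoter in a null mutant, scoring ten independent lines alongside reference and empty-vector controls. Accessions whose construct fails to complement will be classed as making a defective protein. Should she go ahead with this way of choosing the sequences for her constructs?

A majority among twelve clones identifies the molecule that came through reverse transcription, PCR and cloning most often. The student wants to know something different, namely whether an accession can make a working protein. When would the two disagree?

Polymerase errors are an unlikely cause. They should be rare with a proofreading enzyme and scattered among clones, so a vote removes them well. The DNase treatment and controls without reverse transcriptase cover genomic contamination, and inbreeding makes two competing alleles unlikely.

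However, an inbred plant can still make several transcripts that carry both primer sites. Flowering regulators are often alternatively spliced, and a form that skips an exon or retains an intron could outnumber the functional one. Shorter products also tend to amplify and clone more readily. In addition, the only assembly comes from a plant outside her eight, so any of them could have a duplicated gene or exon that she does not know about. An intact copy and a broken copy might amplify together, or a primer mismatch might favour the broken one.

Suppose eight clones carry a premature stop and four encode the full protein. She would build the truncated version, watch it fail in all ten lines, and call the accession defective, although it makes an intact protein. The reference and empty-vector controls would behave perfectly, because they only check what happens after the sequence is chosen. Duplicate PCRs and three plants would probably repeat the same proportions. We cannot tell whether this gene behaves that way, but I am confident that her design would allow the mistake.

She should therefore keep the cloning and complementation but drop the majority rule. She should sort the clones into distinct transcript types, use consensus only to correct isolated errors within a type, and test each reproducible coding sequence. Before calling any accession defective, she should also sequence its genomic locus, preferably with long reads that would reveal duplications, since twelve clones can easily miss a minor transcript. The classification is justified when a genomic change explains the failure and no intact copy remains. If one transcript complements and another fails, the accession can make a functional protein, and the question becomes how much it makes.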